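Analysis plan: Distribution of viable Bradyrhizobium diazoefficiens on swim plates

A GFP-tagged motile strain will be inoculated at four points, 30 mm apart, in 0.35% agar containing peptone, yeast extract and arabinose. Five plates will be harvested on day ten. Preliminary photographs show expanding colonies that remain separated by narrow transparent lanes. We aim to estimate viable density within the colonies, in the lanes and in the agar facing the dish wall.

Planning values. We will allow for about 10⁷ CFU/ml at 4 mm beyond the outer edge and about 10⁸ in the lanes, with the centres densest. We will not extrapolate exponentially from a broth turbidity threshold, which can put the outer count about 100-fold too low. Thin, hazy agar can mask cells, and a motile subpopulation appears to precede the front. The planning values rest on one strain and do not define the tail, so a pilot will check them.

Sampling. The pilot transect will extend outward until counts reach the detection limit or the wall intervenes. Main samples will come from the farthest position, then 8, 4 and 2 mm outside the edge, the lane, the edge and the centre, using fresh tips. A separate uninoculated plate will supply the blank, because no clear region of a test plate can be presumed sterile.

Enumeration. Each 100 µl agar sample will be added to 900 µl of sterile diluent, vortexed for 30 seconds, shaken for 10 minutes and vortexed again. Triplicate 20 µl drops will be plated at total dilutions of 10⁻² to 10⁻⁶ for clear agar, extending to 10⁻⁸ for turbid agar. We expect countable drops near 10⁻⁴ for the 4 mm position and 10⁻⁵ for lanes. Colonies will be counted after about five days, and the pilot may narrow these ranges.

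Calculation. CFU/ml will equal mean colonies per drop divided by (0.02 ml × total dilution), including the initial tenfold step. We will plot log density against distance, with plates as replicates. Samples without colonies will be reported as below detection.

Interpretation. High counts in clear agar will be checked by GFP microscopy before any exclusion for carryover. Lanes will undergo live/dead staining and transfer to fresh medium before any claim of killing, since they may contain living cells whose growth and motility are suppressed.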